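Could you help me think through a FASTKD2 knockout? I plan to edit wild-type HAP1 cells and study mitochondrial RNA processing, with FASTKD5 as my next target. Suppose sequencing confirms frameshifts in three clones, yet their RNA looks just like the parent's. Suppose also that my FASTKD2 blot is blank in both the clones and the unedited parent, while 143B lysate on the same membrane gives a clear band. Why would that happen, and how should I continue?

Wild-type HAP1 can lack detectable FASTKD2 mRNA and protein while expressing the other five FASTK members. Laboratories differ on this, since some stocks do express it, and neither the cause nor the frequency is known. If yours lacks it, your edits removed no protein, so the unchanged RNA says nothing about what FASTKD2 does. Your FASTKD5 knockout would also be missing two members.

1. Settle the state of your parent first. Run RT-PCR and immunoblots for all six members, keeping 143B as the FASTKD2 positive control. Blot both whole-cell lysate and extracted mitochondria, with mtHSP70 for loading.

2. If FASTKD2 is absent, first try a stock or line that expresses it, or introduce the gene. For the FASTKD5 project, try restoring FASTKD2, or report its absence and discuss compensation only among expressed members. Whether that absence alters other knockout phenotypes isn't established.

3. Blot the family and related machinery in your new clones beside their parent, because levels can rise or fall after editing. Confirm any shift in an independent clone or by rescue.

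4. To test whether the two genes overlap, compare single and double knockouts in a background that expresses both. Measure precursor as well as mature mitochondrial RNA.

5. Assay mitochondrial translation in those lines, since RNA levels can mislead. Incubate for 20 min without methionine and cysteine, add 100 μg/ml emetine for 5 min, and label for 1 h with 200 μCi/ml 35S-methionine/cysteine mix.

Your present stock could still show whether it needs an expressed gene such as FASTKD5, through a comparison of parent, knockout and rescue. For FASTKD2 itself, if step 1 confirms the blank lane, set those three clones aside and start again in expressing cells.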